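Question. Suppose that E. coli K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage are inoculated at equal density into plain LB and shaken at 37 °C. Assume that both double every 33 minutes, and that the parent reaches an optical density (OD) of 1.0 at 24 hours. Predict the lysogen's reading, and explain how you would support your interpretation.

Model answer. The prediction extends early behaviour into a different growth phase, in cells holding a latent means of lysis. Equal rates imply little about final numbers if one population later loses members. Ignoring the prophage would therefore give too high an estimate, and invite a metabolic explanation for the shortfall.

This particular lysogen can peak near the start of stationary phase and then crash, so I expect roughly 0.1 to 0.3. The likely cause is induction without added inducer, and its trigger is unknown. The estimate does not cover all Stx2a phages, because uninduced 933W lysogens can release no detectable phage.

I would record the entire curve and, in each medium used, compare phage-to-chromosome ratios by qPCR between exponential starter and final whole culture. A falling OD together with a much higher ratio would support induction.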